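Why would anyone freeze an aphid from the far side of a leaf? The aim is to preserve its mouthparts in the cell where it feeds, and liquid nitrogen poured directly tends to sweep the insect off, mouthparts and all. The leaf shields it. A grip that is adequate at rest can fail at the moment of measurement.

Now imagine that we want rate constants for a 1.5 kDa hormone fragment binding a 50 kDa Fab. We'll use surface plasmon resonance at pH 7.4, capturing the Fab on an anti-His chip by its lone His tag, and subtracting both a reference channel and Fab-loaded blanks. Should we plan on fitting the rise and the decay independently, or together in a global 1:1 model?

Think of the Fab as our aphid, the tag as its grip, and the injection as the pour. You might expect the blanks to cover us, and for loss caused by flowing buffer, they do. But here the analogy runs out. Binding of the antigen appears to release additional Fab, for reasons still unproven, and no blank contains antigen. Lose one Fab in a hundred and you cancel a third of this peptide's full signal. A global fit, insisting on a return to zero, should report that the peptide leaves faster than it does.

We can hardly shield the Fab from its antigen, so plan on independent fits, keeping the global one for curves that neither sag nor end below baseline. If those signs grow with concentration, and the reference isn't binding peptide, keep each rise only up to its plateau. Plot its observed rate against concentration, and the slope is ka. Then get kd by fitting the decay to an exponential whose final level is free to be negative.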